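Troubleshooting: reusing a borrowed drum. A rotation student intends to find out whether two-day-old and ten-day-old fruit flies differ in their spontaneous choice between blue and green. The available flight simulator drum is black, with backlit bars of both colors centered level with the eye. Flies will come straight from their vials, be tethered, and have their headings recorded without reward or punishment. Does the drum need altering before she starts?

No alteration is needed. Bar height becomes a problem when tethered flies are conditioned with heat on a black background and then asked to remember a color. In that task, bars at or below eye level give next to no memory, even though the flies keep out of the heat during training. The remedy there is to level the head and center the bars about 20° above the eye's equator.

Here nothing is paired with either color, so there is no learned preference to lose. Spontaneous discrimination has no evident dependence on elevation, and rebuilding the drum offers no expected gain for this question.

Run the ordinary procedure. Mount flies consistently, keep the illumination constant, alternate the two ages through the day, and randomize the drum's starting position. Calculate each fly's share of time facing blue, and compare the age groups with one value per fly. If the choices look weak, make the usual checks of flight quality and bar brightness.

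Use the borrowed drum as it is, with the bars at eye level.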